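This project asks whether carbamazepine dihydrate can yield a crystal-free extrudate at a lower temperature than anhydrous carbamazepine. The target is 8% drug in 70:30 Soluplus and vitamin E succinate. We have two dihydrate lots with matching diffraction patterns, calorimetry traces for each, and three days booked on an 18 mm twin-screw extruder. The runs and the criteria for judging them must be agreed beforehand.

The primary comparison will use drug fed separately into polymer that has already been melted and cooled. A preblend could hide any advantage, because the dihydrate can lose water, become disordered and recrystallize before the matrix can absorb it.

A lot will qualify only if calorimetry shows a recrystallization exotherm after dehydration. Matching diffraction patterns cannot establish this.

The matrix will pass through two kneading blocks at 140 °C. The drug port and everything downstream will be set to 60 °C, and we will verify that the arriving melt is below the exotherm. A 90° kneading block will directly follow the port. At 200 rpm and 6 g/min dry throughput, dihydrate containing 13.2% water will enter at 6 × 0.08 / 0.868 = 0.55 g/min. The anhydrous control will enter at 0.48 g/min under otherwise identical conditions.

The endpoint will be crystals visible by polarized light microscopy, since diffraction and calorimetry miss traces. If crystals persist, we will strengthen mixing or reduce loading before raising temperature. Conclusions will not extend to dissolution or shelf life.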